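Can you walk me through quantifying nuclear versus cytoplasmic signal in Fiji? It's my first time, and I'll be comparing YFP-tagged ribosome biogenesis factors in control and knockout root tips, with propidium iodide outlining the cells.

Start with unsaturated images taken at identical settings in the same root zone. Open them through Bio-Formats as composites, and under Analyze > Set Measurements, tick Area, Mean gray value and Display label. Use single slices through the middle of each nucleus, since projections mix compartments.

Open Analyze > Tools > ROI Manager. Propidium iodide shows the walls but won't mark living nuclei, so skip cells with red nuclei, which are damaged. Outline the nucleus from the YFP, always including the nucleolus, and press T to store it. Then draw and store a cytoplasmic region in the same cell, avoiding vacuoles, walls and the nuclear edge. Add a background region outside the root.

With the YFP channel active, measure the regions and save them using More > Save. In a spreadsheet, subtract background from both means, then divide cytoplasm by nucleus. A higher ratio in knockouts suggests a shift towards the cytoplasm, but keep both raw values to see which changed. Check a root without YFP to confirm that your cytoplasmic signal exceeds autofluorescence. A factor already bright in control cytoplasm, such as Arabidopsis RPL24C, can dim there even when stuck on pre-60S particles, so judge blocked release with a normally nucleolar one such as YFP-NOG1-1.

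Aim for 10 to 15 cells in each of about ten roots per genotype, with filenames blinded, and run statistics on the root averages. Don't drop cells because their nuclei are hard to distinguish, as they may be your strongest responders. If that happens often, add a nuclear marker.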